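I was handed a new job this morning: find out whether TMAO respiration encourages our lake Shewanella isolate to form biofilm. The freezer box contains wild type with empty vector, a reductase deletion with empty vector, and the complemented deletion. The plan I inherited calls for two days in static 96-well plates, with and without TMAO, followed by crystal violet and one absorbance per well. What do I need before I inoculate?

I need to know where the stain sits. TMAO may build film mainly on the oxygen-poor bottom, while an empty vector can thicken the air–liquid ring enough to bury a doubling once everything is dissolved together. That may not happen in our isolate, so I'll check by adding plasmid-free wild type and mutant, each with and without TMAO. Before adding solvent, I'll photograph the dried wells from the side and below and score ring and bottom separately. If rings are heavy, I'll quantify the bottom images, because flat totals won't settle anything.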